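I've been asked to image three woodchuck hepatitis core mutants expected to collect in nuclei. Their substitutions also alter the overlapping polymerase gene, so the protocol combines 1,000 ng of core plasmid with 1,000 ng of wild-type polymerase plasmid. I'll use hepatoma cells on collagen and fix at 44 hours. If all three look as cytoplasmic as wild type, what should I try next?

I notice that one ingredient is dosed to be ample. When cells have far more of something than usual, variants can lose their differences. Unequal vaccine antigens can tie in a potent adenoviral vector, possibly because each recipient cell makes enough to cover for a poor design.

My ample ingredient is polymerase. With human hepatitis B, an excess tends to keep core cytoplasmic, so I might discard real nuclear mutants. For woodchuck proteins that's only a suspicion, which a titration should settle.

I'll hold core plasmid at 1,750 ng and add 0, 60, 125 or 250 ng of polymerase plasmid, filling to 2,000 ng with empty vector. All are below the 1:5 starting limit used for human core. If nuclear staining falls as the dose rises, I'll work at the low end. Wild type may itself be nuclear early or at low expression, so I'll match its dose, timing and antibody, and blot for comparable core levels.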